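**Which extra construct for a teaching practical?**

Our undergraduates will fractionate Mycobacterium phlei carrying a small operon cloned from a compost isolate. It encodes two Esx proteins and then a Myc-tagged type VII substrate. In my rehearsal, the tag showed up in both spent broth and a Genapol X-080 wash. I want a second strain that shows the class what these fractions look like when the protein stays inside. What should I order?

**Best answer**

Order the same operon minus both esx genes. Leave the promoter in place, along with the substrate's ribosome-binding site, reading frame, secretion motif and Myc tag.

Many people would change the motif tyrosine to alanine. That works for some proteins, but it can also clear the broth while leaving the wash band undiminished. Your students would conclude that the wash contains only background. Losing the pair can clear both fractions, although the mechanism is unknown and the evidence is limited.

Rehearse with both strains, loading whole cells, broth, wash and washed pellet. You want a convincing Myc band in the deletion's cells, even without any buildup, and none in its broth or wash. Include a cytosolic marker for lysis and a native surface protein to show that export and washing work.

If the wash remains positive, a mutant of the relevant secretion system helps distinguish nonspecific extraction from export that uses chromosomal Esx proteins or needs no pair. Stain intact cells before telling students that the tag is exposed.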